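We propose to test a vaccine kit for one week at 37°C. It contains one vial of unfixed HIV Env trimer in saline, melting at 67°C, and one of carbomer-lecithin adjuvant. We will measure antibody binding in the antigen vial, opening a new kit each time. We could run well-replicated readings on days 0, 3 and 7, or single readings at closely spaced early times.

Contamination from repeated sampling is no concern, since each kit is opened once.

Warm storage does recall samples that spoil while waiting, as thawed brain digests itself during a warm staining soak. But such change needs the responsible ingredients to be in contact. Mixed with carbomer-lecithin at 37°C, even thermostable unfixed Env can lose apex and CD4-binding-site signals together within three days, against about half in a week with saponin complexes.

Here the adjuvant never touches the protein. In saline, expect roughly 90% of binding to remain on day seven. Take the first option, because replication will help to resolve so small a decline, and report each reading against day zero.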